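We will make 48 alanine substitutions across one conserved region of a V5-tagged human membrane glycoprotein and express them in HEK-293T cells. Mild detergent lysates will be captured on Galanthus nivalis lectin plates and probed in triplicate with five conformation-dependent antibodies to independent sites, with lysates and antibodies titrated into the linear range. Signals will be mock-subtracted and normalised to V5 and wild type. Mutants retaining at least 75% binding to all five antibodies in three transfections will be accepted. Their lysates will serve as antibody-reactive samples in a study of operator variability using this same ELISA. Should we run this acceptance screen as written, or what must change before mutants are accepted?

Our plate reader will report how much antibody binds to lectin-captured material, relative to V5 and wild type. What we need is a set of lysates that react in this same ELISA, so the screen measures almost exactly the property we will later use.

The lectin does select among forms of the protein. It favours high-mannose glycans, and a whole-cell lysate mixes immature ER protein with mature protein from the surface. A mutant could therefore pass while never reaching the plasma membrane. That would undermine a conclusion about trafficking or function, but our operators will receive lysates and capture the same population on the same lectin. An ER-retained mutant that binds all five antibodies serves them perfectly well.

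Normalising to V5 could let a poorly expressed mutant pass on a good ratio despite a small raw signal. However, we are titrating lysates and antibodies into the linear range and subtracting mock, so accepted samples should already have measurable signals without saturation hiding a loss of binding. Competition from cellular glycoproteins for the lectin is likewise part of both the screen and the later study.

An alanine might also remove one antibody's contact without disturbing the fold, making us reject a sound protein. Since we want reactivity with all five, that rejection is appropriate. Mutants near 75% may fall on either side by chance, but triplicate wells and three transfections limit this, and one whose true value is 72% would still be a useful reactive sample. Finally, the conserved region may yield relatively few passes, which affects the size of our panel without making the accepted samples unsuitable.

We should run the acceptance screen as written. I am confident it supports choosing antibody-reactive lysates for the operator study, because they are being qualified in the very assay in which they will be used.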